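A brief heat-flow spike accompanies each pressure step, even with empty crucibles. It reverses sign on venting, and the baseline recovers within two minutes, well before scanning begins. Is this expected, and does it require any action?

Yes, this is expected, and it needs no correction. The gas warms on compression and cools on expansion, and the sample and reference sides never respond identically, so you see a brief differential signal. Its presence with empty crucibles and its reversal on venting both fit that explanation. Since the baseline recovers before scanning, your peak temperatures and areas are unaffected.

You can carry on with your current method, with three routine habits:

1. Keep a hold of about five minutes after each step, and exclude it from integration. Porous samples may need longer because adsorption adds its own heat, so wait for both pressure and heat flow to settle.
2. Change pressure gently and at a consistent rate, which keeps the spike small and avoids shifting crucibles or powder.
3. Record blanks with the same gas, pressure and scan rate as the sample, since gas density affects the baseline.

The spike only needs subtracting if you later measure heat during the pressure change itself, as in isothermal adsorption or barocaloric work. In that case, run identical steps on an inert, nonporous solid of similar volume and use that as the blank.

Save one of your present traces as a reference, because a later change in spike size or recovery time is a handy early sign of a displaced crucible or restricted gas line.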